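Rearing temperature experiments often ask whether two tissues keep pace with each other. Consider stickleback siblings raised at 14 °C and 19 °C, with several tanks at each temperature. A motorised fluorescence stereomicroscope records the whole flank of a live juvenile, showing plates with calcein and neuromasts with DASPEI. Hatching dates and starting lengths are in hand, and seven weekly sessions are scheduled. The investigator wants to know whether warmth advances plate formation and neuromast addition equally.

Divide each temperature group in two. Follow plates in one cohort with weekly calcein alone. From the other, take fresh fish each session, give calcein and then DASPEI one or two days later, image them and retire them.

Repeated DASPEI reportedly makes stickleback neuromasts label unreliably, so reusing fish could make neuromast addition appear delayed. The effect is unquantified and experience differs among laboratories, so it may not apply everywhere. Test it at both temperatures, across the full schedule, by comparing restained fish with stage-matched siblings receiving their first exposure.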